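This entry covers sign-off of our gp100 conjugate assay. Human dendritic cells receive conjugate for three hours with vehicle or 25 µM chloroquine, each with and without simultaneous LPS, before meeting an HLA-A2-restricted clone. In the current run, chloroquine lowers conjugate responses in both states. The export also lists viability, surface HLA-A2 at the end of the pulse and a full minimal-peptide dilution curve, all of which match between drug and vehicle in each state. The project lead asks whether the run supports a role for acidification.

1. Accept the usual reading, that the result supports a role for acidification, because surface HLA-A2 is preserved. That reading becomes unsafe when chloroquine lowers MHC-I and a saturating peptide control conceals the loss. Here the restricting allele was measured after the actual exposure, and the peptide curves agree even at limiting doses. No further control for that problem is needed.

2. Subtract the matching no-antigen response from each conjugate response. This keeps spontaneous T cell activity out of the estimate. Average the technical replicates within each donor, since those wells share one cell preparation.

3. Calculate percentage inhibition as 100 × (1 − corrected drug response/corrected vehicle response). Pair the values by donor, because preparations differ in how well they present antigen. Apply no adjustment for HLA-A2 or cell survival, as neither changed.

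4. Tabulate the LPS and unstimulated conditions separately, each against its own vehicle. Simultaneous TLR4 stimulation can make an antigen's presentation proteasome-dependent, so chloroquine sensitivity in both states does not mean that the whole route is shared.

5. File the peptide curves and HLA-A2 values with the result. Express the staining as background-subtracted fluorescence with drug divided by that with vehicle. A later reader can then see why the ordinary interpretation was justified.

6. Write the conclusion as follows: "Chloroquine reduced cross-presentation with and without LPS while surface HLA-A2, viability and peptide sensitivity were preserved, supporting an acidification-dependent step in antigen handling." This wording answers the question without naming a protease, since antigen can pass through an acidic compartment and still reach the cytosol.

7. Sign off the run and send it to the project lead. There is no reason to repeat it or replace chloroquine. Proteasome and cathepsin S inhibitors belong in a separate experiment if the project later needs to know which enzymes generate the epitope.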